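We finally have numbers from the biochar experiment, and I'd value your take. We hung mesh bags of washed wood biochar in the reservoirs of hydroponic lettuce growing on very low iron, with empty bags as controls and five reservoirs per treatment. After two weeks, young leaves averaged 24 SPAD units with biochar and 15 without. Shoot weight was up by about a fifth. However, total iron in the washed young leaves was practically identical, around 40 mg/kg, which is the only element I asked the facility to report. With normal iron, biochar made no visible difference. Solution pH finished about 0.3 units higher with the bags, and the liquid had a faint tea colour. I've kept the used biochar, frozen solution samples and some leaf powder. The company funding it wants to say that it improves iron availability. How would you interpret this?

The biochar reduced chlorosis, but you haven't yet shown that it improves iron availability. My first suspicion is that it removed some zinc, manganese or copper, or altered phosphate supply. These affect how chlorotic a leaf becomes at a given iron concentration. Iron-starved roots take in extra manganese and zinc through their iron-uptake system, and lowering both can ease yellowing in Arabidopsis. That needs checking in lettuce.

Better iron supply remains plausible. The tea colour suggests dissolved organic matter, which can keep iron soluble, and the biochar may contribute iron itself. A fifth more shoot at the same concentration could mean greater uptake, and total leaf iron is a poor guide to the usable fraction. Higher pH would normally worsen chlorosis, so that is an unlikely explanation.

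First ask the facility for the other elements, since an ICP run may already have recorded them. Otherwise, analyse the leaf powder, along with the filtered solutions. Lower zinc, manganese or copper in both, with more on used than unused biochar, would support removal. More dissolved iron would support supply.

Next, compare the bags with biochar leachate alone and with a biochar-free solution adjusted to match any depleted nutrients. If manganese and zinc both fell, lower them together, since lowering either alone may do nothing. Match the pH and solution volume per plant, and measure whole-plant iron and dry weight.

Provided the differences hold with reservoirs as the replicates, the company can say that it "reduced chlorosis and increased shoot weight in hydroponic lettuce under low iron supply in one trial".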